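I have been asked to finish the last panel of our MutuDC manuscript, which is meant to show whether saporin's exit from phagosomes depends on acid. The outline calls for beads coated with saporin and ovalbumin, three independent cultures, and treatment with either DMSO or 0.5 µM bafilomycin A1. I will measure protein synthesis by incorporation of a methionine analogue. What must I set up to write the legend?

Above all, I must put ammonium chloride beside those two treatments and follow phagosome pH in all three. In this line, our bafilomycin dose spares some acidification and saporin keeps escaping, but ammonium chloride wipes out the escape readout. That does not establish a mild acid trigger, as the base might disturb something else.

Not every lab sees this, so I will check our cultures with pHrodo beads against clamped neutral and pH 6.5 standards. If escape persists alongside a slight drop, my legend will say only that strong acidification is unnecessary.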